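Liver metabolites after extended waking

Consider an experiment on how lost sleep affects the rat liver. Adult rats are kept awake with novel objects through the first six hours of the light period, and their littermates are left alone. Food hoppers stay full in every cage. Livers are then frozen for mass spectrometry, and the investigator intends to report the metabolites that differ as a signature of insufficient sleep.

Full hoppers guarantee neither equal eating nor equal energy balance, and the liver responds to both. Mice on this schedule can shed roughly 5% of their weight, and their intake may stay level or more than double. Findings vary among laboratories and may not transfer to rats, so begin with a pilot.

Record food consumed, subtracting spillage. Weigh each rat at the collection hour on two baseline days and after treatment, then calculate the change from its own baseline mean.

If weight drops, pair-feeding will not suffice, since a sleeping animal may stay in balance on a ration that leaves a waking one short. Add undisturbed rats without food, adjust their restriction to match the loss, and confirm that they sleep. Alternatively, supplement the deprived rats, include sleeping controls on that diet, and verify that weight holds. Both controls still need validation.

If eating increases, match intake or remove food from both groups. Keep weighing, because extra food may not cover the cost of waking.

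Collect all livers at one circadian time without refeeding. Treat changes that fasting reproduces as possibly due to the energy deficit.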